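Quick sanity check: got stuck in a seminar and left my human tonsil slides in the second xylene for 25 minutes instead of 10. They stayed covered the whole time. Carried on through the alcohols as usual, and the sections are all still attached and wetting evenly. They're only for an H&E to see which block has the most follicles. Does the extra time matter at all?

No, the extra time doesn't matter. Fixed tonsil sections tolerate 25 minutes in xylene without any effect on an H&E or your follicle comparison. They stayed covered and attached, and the even wetting suggests the wax is fully out, so stain with your usual timings and pick your block.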